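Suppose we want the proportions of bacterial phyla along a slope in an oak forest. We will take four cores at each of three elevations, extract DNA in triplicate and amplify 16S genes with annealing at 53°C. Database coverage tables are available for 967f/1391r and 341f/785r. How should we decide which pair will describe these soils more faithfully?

Let group i begin with fraction pᵢ of the 16S copies and be amplified Aᵢ-fold. Ignoring later losses, its read share is

rᵢ = pᵢAᵢ / Σ pⱼAⱼ.

Thus rᵢ/pᵢ equals the group's amplification divided by the community's weighted mean. Coverage, the fraction of references passing a cutoff, supplies neither quantity and cannot fix which side of one the ratio falls on. Indeed, in forest soil at 53°C, 967f/1391r overrepresents Bacteroidetes against qPCR although their predicted coverage is poor.

Matching still matters, because 3′ mismatches hinder extension and lower Aᵢ. We therefore screen with weighted scores and also with total mismatches, which can be the closer guide to reads.

The ratio requires a separate estimate of pᵢ. On the extracts sequenced with both pairs, we obtain qᵢ = group copies / total bacterial copies by qPCR, covering dominant groups and predicted losses. We flag rᵢ/qᵢ above or below one beyond replicate variation. Since qᵢ also depends on primers, important disagreements go to a mock community, measured both ways, to decide which primers to replace.

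We choose the pair that best combines ratios near one, high richness at equal depth and few organelle reads, starting with 341f/785r as the favorite.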